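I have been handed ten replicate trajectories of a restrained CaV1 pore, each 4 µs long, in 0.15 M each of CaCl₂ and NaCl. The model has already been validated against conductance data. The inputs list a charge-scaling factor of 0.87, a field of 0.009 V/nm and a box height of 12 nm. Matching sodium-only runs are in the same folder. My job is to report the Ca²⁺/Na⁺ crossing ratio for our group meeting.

Can I simply count and divide? That goes wrong when the field has been turned up to collect more events. By around 200 mV, a pore like this can lose nearly all its calcium preference, possibly because sodium gets past the resident calcium more easily.

Here the effective voltage is V = fELz = 0.87 × 0.009 V/nm × 12 nm, or about 94 mV. That is already in the appropriate range, and every replicate shares it. I have no reason to rerun anything, so I will do the ordinary analysis.

First, I will discard equilibration and count complete passages of each ion, excluding ions that enter and retreat or merely wrap around the periodic boundary. At a few calcium crossings per microsecond, I expect on the order of a hundred, with far fewer for sodium.

Second, I will check that the replicates broadly agree, pool them, and divide the calcium count by the sodium count. The concentrations are equal, so no adjustment is needed.

Third, I will attach an exact 95% binomial interval to calcium's share of the crossings, p, and convert each limit to a ratio with p/(1 − p). With only a few sodium events, the interval could span tenfold. If there are none, I will give a lower bound.

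Fourth, I will calculate each conductance as Nq/(tV), using the count N, the unscaled charge q and the analyzed time t. Comparing sodium conductance and filter occupancy with the sodium-only runs will show how strong the block is.

My slide will give the ratio, its interval, the raw counts and the voltage, and will say that they describe one modeled open state. The existing trajectories are suitable, and I can start counting today.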